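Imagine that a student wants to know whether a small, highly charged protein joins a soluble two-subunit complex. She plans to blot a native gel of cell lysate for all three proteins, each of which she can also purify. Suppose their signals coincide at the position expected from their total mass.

**Does this identify a three-protein complex?**

No. On 10% native gels, purified human SDHAF4 forms its own ladder and makes SDHA complexes look at least half again as heavy. Similar behavior here would mislead her.

**Can she borrow that correction?**

No. Labs get different results, and her protein needs its own test.

**What should she do?**

She should run purified components and verified complexes beside the lysate, matching detergent and lipid for any membrane protein. She should then co-immunoprecipitate and accept the identity that both tests support.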